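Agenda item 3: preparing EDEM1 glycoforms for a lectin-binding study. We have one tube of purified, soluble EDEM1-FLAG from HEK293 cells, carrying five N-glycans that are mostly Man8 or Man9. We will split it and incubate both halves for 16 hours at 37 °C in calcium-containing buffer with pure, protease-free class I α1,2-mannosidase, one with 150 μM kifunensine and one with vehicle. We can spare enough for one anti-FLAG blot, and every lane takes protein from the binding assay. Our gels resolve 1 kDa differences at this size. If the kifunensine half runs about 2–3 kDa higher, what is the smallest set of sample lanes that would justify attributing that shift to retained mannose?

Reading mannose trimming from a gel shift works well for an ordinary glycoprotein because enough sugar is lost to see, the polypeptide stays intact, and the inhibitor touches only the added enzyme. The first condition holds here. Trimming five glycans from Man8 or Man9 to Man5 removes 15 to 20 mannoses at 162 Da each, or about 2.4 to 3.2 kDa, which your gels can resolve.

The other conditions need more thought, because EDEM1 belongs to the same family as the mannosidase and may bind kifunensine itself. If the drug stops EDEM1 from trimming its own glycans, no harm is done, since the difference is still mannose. Is there anything in this incubation that would make the two polypeptides differ? In living cells there could be, since sixteen hours of drug treatment might change how new protein is processed or which forms accumulate. Your protein, though, has been made and purified before it meets the drug. Splitting one tube gives both halves the same backbone and the same existing modifications, and the only enzyme you add is a pure, protease-free mannosidase. The condition about the polypeptide is therefore met by the design itself.

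Nor would bound kifunensine move the band. It is small and noncovalent, and boiling in SDS removes both the inhibitor and any effect it had on folding. What remains is mannose trimming that proceeds in one half and is blocked in the other, which predicts just the gap you describe. Stripping the glycans would cost protein you need for the binding assay without a real competing explanation to test.

Run two sample lanes, kifunensine next to vehicle. In this purified reaction, an upward shift of about 2–3 kDa is enough to attribute to retained mannose.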